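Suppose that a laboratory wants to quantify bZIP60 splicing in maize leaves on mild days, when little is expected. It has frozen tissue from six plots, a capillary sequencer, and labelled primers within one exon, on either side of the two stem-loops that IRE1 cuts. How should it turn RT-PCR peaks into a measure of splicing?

The assay subjects an abundant, unusually structured molecule to repeated catalysis, then searches for a rare relative. Under such conditions, a minor side reaction can supply the very variant being sought. Protein chemists meet this when an aryl azide dye, presumed inert without copper, reacts at high concentration with a reactive cysteine and adds new species to the mass spectrum.

Here the possible source is unspliced template. In Arabidopsis, PCR across bZIP60 can turn it into a small, reproducible spliced-size peak, probably because of the double hairpin. Maize shares the fold, so overestimation is a reasonable suspicion, though it needs testing.

Amplify replicate maize genomic DNA beside the cDNA, with matched unspliced input and identical conditions. It contains no spliced molecules, so any spliced-size signal is background to subtract. Require samples to exceed its mean by three standard deviations. Use percentages only if dilutions show both peaks to be linear. If the unspliced peak saturates, calibrate with diluted spliced RNA and report background-corrected copies per microgram.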